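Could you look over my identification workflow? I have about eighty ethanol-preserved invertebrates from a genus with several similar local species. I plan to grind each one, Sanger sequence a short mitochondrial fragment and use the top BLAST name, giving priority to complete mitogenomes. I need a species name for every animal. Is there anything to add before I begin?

Extract from a small piece and save each body, because you may need its anatomy. Even a flawless mitogenome hit can mislead: one apparently faulty record labelled *Ixodes ricinus* matches the 16S of *I. acuminatus* at 100%, which passes any cutoff. Here is how to see whether your genus has similar trouble.

Before sequencing, look up your fragment for every local species, under old names too. BLAST will give no warning that the right answer is missing. You can supply an absent species by sequencing two to five individuals identified from morphology.

Next, align your reads, their top hits and several independently identified records per species, keeping only the amplified stretch. Run a maximum-likelihood tree with bootstrapping. This is the crucial step, as your read and its hit must both sit among the other members of the species named.

I would start by shelving any stray reference for verification, then see whether the remaining database correctly names known specimens held out of it. Name the animals that pass with all their alternatives represented, and hold the others as provisional until anatomy and a second marker back them up.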